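Shine light on a frog egg cell making a rhodopsin pump, and a tiny current flows. With some rhodopsins, even a small tag on the tail can silence that current, possibly by obstructing the pump or its delivery to the surface.

The A2A adenosine receptor suffers more subtly. With a bulky tag on its inner tail, it still binds blocking drugs but responds poorly to activating ones, probably because its signalling partner is hindered. Neither tag is a passive passenger.

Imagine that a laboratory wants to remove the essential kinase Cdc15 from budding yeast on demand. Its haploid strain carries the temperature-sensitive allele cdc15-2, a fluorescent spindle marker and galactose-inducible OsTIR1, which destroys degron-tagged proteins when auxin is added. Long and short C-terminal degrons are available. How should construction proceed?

The plan adds material to a protein that is already faulty and has no substitute. Whatever function an attachment takes away, such a protein can least afford it. A degron could impair Cdc15 as those tags impair pump and receptor, except that here the cell would die, and a poor harvest of clones would be mistaken for bad luck.

That remains a suspicion for Cdc15, but it happens to the next kinase in the pathway. In dbf2-2 dbf20Δ cells, one or three C-terminal miniAID repeats are lethal without auxin or galactose, probably because too little activity remains. Shortening fails. Introducing the dominant downstream bypass CDC14-TAB6-1 first keeps the three-repeat strain viable, yet still stoppable with galactose plus auxin.

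The laboratory should therefore tag cdc15-2 in a diploid heterozygous for that bypass, and dissect its spores at 25°C. If tagged spores grow only with the bypass, it belongs in the strain and all its controls. Then check that galactose plus auxin halts growth, and that the bypass doesn't hide the spindle behaviour of interest.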